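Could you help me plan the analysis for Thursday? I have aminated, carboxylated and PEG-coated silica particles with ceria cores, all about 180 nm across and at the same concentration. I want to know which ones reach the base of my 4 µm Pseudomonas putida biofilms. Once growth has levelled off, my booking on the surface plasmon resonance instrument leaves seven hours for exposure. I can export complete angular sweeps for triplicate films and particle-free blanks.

Build Thursday's comparison around how much light is reflected at the bottom of the dip. Particles near the gold raise this value early, whereas loosening can keep the resonance angle falling throughout your booking, even with successful penetration. The waveguide feature may fade altogether.

Leave sweeps unnormalised and fit each minimum locally. Plot its reflectivity change since injection, minus the blank's change. Your best candidate has the quickest, largest sustained increase beyond the triplicate spread. Reserve confocal time too, because the supporting evidence is narrow and matrix rearrangement can mimic entry.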